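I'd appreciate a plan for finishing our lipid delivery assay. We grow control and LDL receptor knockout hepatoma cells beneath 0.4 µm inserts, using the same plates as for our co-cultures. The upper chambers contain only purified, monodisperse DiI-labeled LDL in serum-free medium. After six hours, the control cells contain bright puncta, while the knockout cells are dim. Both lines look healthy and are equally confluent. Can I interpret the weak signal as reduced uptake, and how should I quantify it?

Yes, that is the appropriate reading. Weak signal beneath an insert becomes suspect when donor cells release lipid in an unknown form, because large vesicles or droplets may be trapped above the membrane. Your only source is purified, unaggregated LDL. These particles are roughly 20–25 nm wide, far smaller than the 400 nm pores, and your control cells show that label arrives below. Continue with the ordinary uptake comparison.

1. Seed both lines at equal density and give them identical serum-free pretreatment, since lipoprotein availability affects receptor expression.
2. Add the same concentration of one LDL preparation to every test insert. Match the liquid volumes and insert type across wells.
3. Include wells of each line without labeled LDL to measure autofluorescence. Add competition wells containing labeled LDL plus a large excess of unlabeled LDL to estimate nonspecific uptake.
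4. Incubate for your usual six hours, then wash all wells in the same way.
5. Record confocal stacks with fixed settings that do not saturate the control cells. Measure fluorescence within cell boundaries so that surface-bound particles are not counted as internalized.
6. Subtract each line's autofluorescence and calculate relative uptake as knockout signal per cell divided by control signal per cell. For the saturable component, subtract each line's competition value instead before taking the ratio.
7. Repeat on separate days with independent cultures, and treat those experiments as your replicates when reporting variability.

A consistently lower ratio supports reduced LDL uptake in the knockout. Some residual fluorescence is reasonable, because cells can also take in LDL by other routes. Confirm loss of the receptor protein, and use a second clone or restore the receptor to exclude a clonal effect. Your present insert format is suitable for all of this work.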